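Dark clumps in a bacterial culture are easily read as biofilm. Yet when viruses burst some of the cells, even mutants that make no biofilm matrix can clump, possibly pushed together by released polymers. Count every dark object and their defect is hidden.

Software measuring pores in a gel makes a related mistake. It takes the nearest fluorescent material to be the wall, so a droplet trapped inside a pore makes the diameter read too small. In both cases, an object is named from its appearance alone.

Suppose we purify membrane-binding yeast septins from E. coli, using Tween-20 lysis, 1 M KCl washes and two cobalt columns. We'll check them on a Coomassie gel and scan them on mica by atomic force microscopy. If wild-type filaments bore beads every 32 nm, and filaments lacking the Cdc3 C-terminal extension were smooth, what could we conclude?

We too would be naming objects without knowing their contents, which lets impostors in. Our equivalent of the clump or droplet is bacterial lipid, which imaging suggests can survive this purification. Cargo inherits the spacing of its binding sites and leaves when they do. We could conclude that the beads depend on the extension, but calling them the extension might turn lipid into protein architecture.

No image filter can decide this. Extract both constructs and a buffer blank with chloroform and methanol, and test for phospholipids and detergent. Measure phosphorus in the washed organic phase, since bound nucleotide inflates the total, and check recovery with a lipid spike. Favor protein if sensitive assays are negative and the beads have a fixed, domain-sized volume.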